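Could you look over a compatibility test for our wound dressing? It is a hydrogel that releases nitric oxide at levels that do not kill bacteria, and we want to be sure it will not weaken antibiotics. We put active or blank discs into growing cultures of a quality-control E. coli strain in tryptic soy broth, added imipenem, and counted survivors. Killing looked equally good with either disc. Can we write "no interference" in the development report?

For now, that statement covers only tryptic soy broth. Richly fed E. coli seems to keep its proton motive force under NO, and so stays vulnerable to imipenem. The same disc might protect cells elsewhere.

Keep the disc loading unchanged and compare broth with minimal salts plus 0.4% glucose, using each for both growth and treatment. Match aeration and exponential cell density. Test blank and active discs, each with and without imipenem. Include a nonlethal uncoupler control, about 50 µM CCCP, also with and without drug, to show that protection is detectable.

Divide final by initial CFU, then take log10 of the active-to-blank survival ratio under imipenem. Confirm that the drug kills in both media and the discs do not.

At 15 minutes, assess depolarization with 1 µM DiSC3(5) in buffer with amino acids or glucose, as appropriate. Scale the fluorescence rise between untreated and depolarized cells.

Stronger depolarization and protection in glucose would mean that interference depends on the medium. Evidence for this explanation is limited, so also measure growth and NO release in each.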